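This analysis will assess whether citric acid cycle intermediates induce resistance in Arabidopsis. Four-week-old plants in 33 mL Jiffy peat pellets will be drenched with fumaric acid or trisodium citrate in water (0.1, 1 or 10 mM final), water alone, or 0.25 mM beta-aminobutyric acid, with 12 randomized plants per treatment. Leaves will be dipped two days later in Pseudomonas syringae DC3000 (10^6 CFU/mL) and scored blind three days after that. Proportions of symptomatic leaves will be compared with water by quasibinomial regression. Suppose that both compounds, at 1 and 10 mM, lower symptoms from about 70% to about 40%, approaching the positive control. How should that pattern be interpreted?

The two compounds are supplied in different forms: fumaric acid is acidic, whereas trisodium citrate is mildly alkaline and brings three sodium ions per citrate. Root stress from acidity or salt could in principle alter susceptibility. However, peat buffers the drench, the compounds push pH in opposite directions, and protection is already present at 1 mM, where citrate adds only 3 mM sodium. Stress would also be expected to increase markedly at 10 mM, yet protection is similar. Acidity and salt are therefore unlikely explanations. Direct antibacterial action is also unlikely, since the compounds go onto the roots and the bacteria reach the leaves separately two days later.

The pattern will be read as evidence that both fumarate and citrate induce resistance to DC3000 disease in Arabidopsis. A fall from 70% to 40% is 30 percentage points, or about a 43% relative reduction in symptomatic leaves, with an odds ratio near 0.29. Each comparison with water will be reported with its confidence interval and adjustment for multiple comparisons, using the plant as the unit of replication.

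Similar protection at 1 and 10 mM will suggest a plateau by 1 mM, with the 0.1 mM group indicating where the response begins. Protection by beta-aminobutyric acid will confirm that the assay detects induced resistance. The conclusion will concern reduced disease symptoms, with bacterial growth and the signalling pathway as the next questions.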